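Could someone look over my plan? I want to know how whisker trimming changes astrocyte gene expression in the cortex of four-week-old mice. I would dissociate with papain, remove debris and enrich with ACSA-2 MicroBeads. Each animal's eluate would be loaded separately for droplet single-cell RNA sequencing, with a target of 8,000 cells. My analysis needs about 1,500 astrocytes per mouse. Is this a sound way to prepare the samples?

Yes, it is. The thing to remember about this preparation is that, in juvenile mouse forebrain that is actively making myelin, ACSA-2 beads can deliver an eluate in which about a third of the cells carry the oligodendroglial marker O4. That figure rests on thin data, and the cause is unknown. It matters for bulk sequencing, where everything in the tube is pooled and a difference in contamination can look like a difference in expression. There you would stain a pilot from each group and deplete with anti-O4 beads if those cells were common or uneven.

You are reading cells individually, so oligodendroglia can be identified by their own profiles and left out of the astrocyte comparison. You only need to capture enough astrocytes. Even if half of your 8,000 cells were something else, you would be well above 1,500. Depletion would add a sort and might cost you astrocytes.

Go ahead with ACSA-2 selection alone, apply the usual doublet and ambient RNA checks, and compare the astrocyte clusters across animals.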